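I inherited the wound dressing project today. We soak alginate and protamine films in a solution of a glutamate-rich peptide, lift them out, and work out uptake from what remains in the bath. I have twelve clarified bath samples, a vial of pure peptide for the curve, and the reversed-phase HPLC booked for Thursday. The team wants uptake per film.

My baths probably contain leached protamine, whereas plain standards would have none. That matters because an acidic peptide injected alone can partly stay in the instrument and emerge one run later. My curve would be too shallow and uptake too low. I can't count on extra acetonitrile to fix that.

I'll therefore mix 190 µL of every standard and bath with 10 µL of 1.5 mg/mL protamine, watching for haze or overlapping peaks. The recipe is untested for our peptide, so I'll follow my top standard with protamine alone and raise the dose if peptide appears.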